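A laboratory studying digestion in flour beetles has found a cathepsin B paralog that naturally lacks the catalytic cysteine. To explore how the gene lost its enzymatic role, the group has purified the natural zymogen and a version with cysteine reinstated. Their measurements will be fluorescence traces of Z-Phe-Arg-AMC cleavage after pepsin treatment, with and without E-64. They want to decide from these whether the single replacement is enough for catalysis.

Each initial slope is approximately v = b + kE(t)f. Here b is background, including contaminants, k is activity per unit enzyme, E(t) is mature enzyme surviving at time t, and f is the fraction escaping inhibition. The question is whether k exceeds zero.

The customary subtraction of inhibited from uninhibited slopes gives kE(t)(1 − f). This can be small despite a healthy k. A paralog carrying other substitutions may resist E-64, raising f, and may digest itself, lowering E(t). Probe labeling likewise needs both binding and surviving protein.

An identically prepared parent estimates b directly. Without inhibitor, therefore, v(mutant) − v(parent) ≈ kE(t), and f drops out.

The procedure follows. To catch E(t) near its peak, sample activation densely over the first minutes, stop with pepstatin, remove the immobilized pepsin and read immediately. Require a reproducible difference that increases with processing and concentration, with parent and pepsin-only mock at blank level. Check by gel that processed parent persists.

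Equal background is an assumption, so repeat with independent preparations. Resistance is sparsely documented, and an E-64 titration will show whether this protein has it.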